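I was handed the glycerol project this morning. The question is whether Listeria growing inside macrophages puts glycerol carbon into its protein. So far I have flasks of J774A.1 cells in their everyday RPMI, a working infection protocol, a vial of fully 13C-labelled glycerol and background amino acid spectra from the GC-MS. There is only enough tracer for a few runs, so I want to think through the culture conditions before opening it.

My instinct is to leave some glucose in to keep the macrophages happy, but a mere 2.5 mM can wipe out labelling in host and bacteria alike. I would have healthy cells and a false negative. Nobody has established a safe level, so I will limit the time instead. I will feed glucose until infection, wash, then use only glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine for about six hours. A glucose-fed infection will be my viability check. If both fractions come back blank, I will suspect delivery first.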